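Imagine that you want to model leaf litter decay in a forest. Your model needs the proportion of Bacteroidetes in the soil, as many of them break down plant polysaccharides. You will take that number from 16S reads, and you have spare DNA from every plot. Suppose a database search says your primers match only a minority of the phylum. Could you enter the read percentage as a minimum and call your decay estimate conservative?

Your supposed minimum could be too high. With 967f/1391r at 53°C, forest soil Bacteroidetes are poorly covered on paper, yet claim a larger share by sequencing than by qPCR. Your model would inherit any such error.

So count plain mismatches alongside weighted primer scores, since counts can follow the reads more closely. Then run qPCR on that spare DNA, divide Bacteroidetes copies by total bacterial copies, and ask whether the read share lies above or below that ratio, beyond replicate scatter. Until you have looked in both directions, leave out the word "conservative."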